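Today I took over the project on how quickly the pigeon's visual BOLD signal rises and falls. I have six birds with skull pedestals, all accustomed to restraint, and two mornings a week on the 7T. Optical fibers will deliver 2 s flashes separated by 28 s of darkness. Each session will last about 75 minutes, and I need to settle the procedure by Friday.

Birds this relaxed will probably sleep, diluting my average, so the flashes must matter to them. Once ethics approves, I will remove their water the evening before, present roughly 0.2 ml for 1 s within each flash, unconditionally, and return their bottles after scanning. Sipping hardly moves a rigidly fixed skull. Banning rewards would cost me alertness, so I will instead record jaw movements and measure the primary visual entopallium, acknowledging that water contributes to the signal. The gain is unquantified, so I will compare each run's response with its drinking record.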